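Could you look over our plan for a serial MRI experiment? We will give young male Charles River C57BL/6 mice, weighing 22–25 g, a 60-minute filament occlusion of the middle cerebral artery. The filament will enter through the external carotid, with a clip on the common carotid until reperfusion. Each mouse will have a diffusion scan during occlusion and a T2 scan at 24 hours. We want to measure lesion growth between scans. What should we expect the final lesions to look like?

Be prepared for two kinds of lesion. Clipping the common carotid, even for that hour, can also infarct the posterior cerebral artery territory, and affected mice have roughly twice the lesion volume. Your growth measurement could then mix two vascular territories.

Labs get different results, so begin with your own scans. Have a blinded reader mark hippocampal and thalamic infarcts in about 20 mice, and account for any that died early or were excluded. If there are none, keep your surgery and continue scoring, because a low rate is still possible.

If they appear, randomize pilot mice between your surgery and this one, which needs training and a little more time:

1. Tie the pterygopalatine artery temporarily, or collateral flow will weaken the ischemia.
2. Advance a filament with a 1.5 mm coating and a 0.23 mm tip through the external carotid.
3. Leave the common carotid open throughout.
4. Withdraw the filament and untie at 60 minutes.

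Adopt it if posterior infarcts become rarer and laser Doppler still shows a cortical flow drop above 80%.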